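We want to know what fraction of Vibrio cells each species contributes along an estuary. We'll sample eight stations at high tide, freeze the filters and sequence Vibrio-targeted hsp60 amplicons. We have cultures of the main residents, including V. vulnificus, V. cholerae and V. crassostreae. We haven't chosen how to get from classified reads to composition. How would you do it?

Your reads will be a census of copies, made from many different originals in one tube. Originals that copy well become overrepresented, and they do so every time. When plant transcripts are cloned, for instance, one primer can make a minor form the majority in every replicate, probably because its untranslated leader is easier to amplify.

Your species are those rival transcripts, and simple percentages could crown the wrong one. Although the evidence is narrow, the probable beneficiaries are known: expect V. vulnificus and V. cholerae to read about double or a little more when they are near a tenth of cells. Both keep an hsp60 copy on each chromosome, but primer affinity may also be involved, so copy number alone is no correction.

I would put both copies in your reference and sum them by species. Then use your cultures to make even and uneven mixtures of counted cells, and filter, freeze, extract and sequence them like samples. In the even mixture, read share over cell share gives each species' efficiency. Divide read shares by those values and normalise to one. Confirm that this restores the uneven mixtures, and carry the leftover error into each station's estimate.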